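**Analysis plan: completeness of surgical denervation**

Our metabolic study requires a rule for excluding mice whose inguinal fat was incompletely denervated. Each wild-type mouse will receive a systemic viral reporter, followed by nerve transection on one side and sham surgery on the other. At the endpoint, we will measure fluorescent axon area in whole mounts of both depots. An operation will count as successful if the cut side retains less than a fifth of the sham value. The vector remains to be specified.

The reporter will be AAV9-EF1α-GFP, given retro-orbitally at 1e12 vector genomes per mouse four weeks before surgery. Our exclusion rule works only if surviving nerves are visible. The customary neuronal promoter, hSyn1, can leave tyrosine hydroxylase (TH) and CGRP axons unlabelled in this depot, despite widespread synapsin expression and even after anti-GFP staining. A pad with both populations intact could therefore pass as denervated. EF1α covers both, with less adipocyte fluorescence than CAG.

All whole mounts will be co-stained for GFP, TH and CGRP. We will measure segments that avoid labelled cells and set the autofluorescence threshold from saline-injected mice. Residual TH fibres will not automatically be called sympathetic, because some are sensory.

Support for this vector choice is qualitative, and findings vary among laboratories. Before operating, we will therefore calculate the GFP-positive fraction of each stained class in intact pads, separately for bundles, perivascular fibres and parenchyma. If either class is missed, we will revise the promoter or capsid before applying the exclusion rule.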